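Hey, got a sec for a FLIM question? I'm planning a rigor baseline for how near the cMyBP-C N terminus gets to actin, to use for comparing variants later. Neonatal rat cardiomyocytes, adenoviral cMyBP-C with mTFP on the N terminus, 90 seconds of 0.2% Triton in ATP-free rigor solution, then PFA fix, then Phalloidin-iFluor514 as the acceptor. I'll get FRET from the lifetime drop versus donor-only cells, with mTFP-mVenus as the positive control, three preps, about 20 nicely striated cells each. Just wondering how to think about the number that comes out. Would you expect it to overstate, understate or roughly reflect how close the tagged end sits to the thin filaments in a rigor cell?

I'd expect it to roughly reflect how close the tagged end sits in rigor, and it should make a sensible baseline for your variants.

The thing I'd pause over is whether coating actin with phalloidin changes how well cMyBP-C binds it. For that to bias the number, the N terminus would have to redistribute after the phalloidin arrives. You establish rigor and fix first, so the proteins are already crosslinked by then. Phalloidin also binds in a pocket between the actin strands, while cMyBP-C's N-terminal domains mainly contact the outer surface, so there's little reason to expect direct competition. I wouldn't change the protocol for it.

Think of the number as an average over all your donors. Calculate efficiency as one minus the ratio of the lifetime with acceptor to the donor-only lifetime, using identically permeabilized and fixed cells, and amplitude-weighted lifetimes if you fit multiple components. The Förster radius should be roughly 5 to 6 nm, so tags lying against a thin filament can transfer well, while those more than about 10 nm from any dye contribute almost nothing. Phalloidin labels densely, which means a donor near actin will usually have several acceptors within reach.

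That averaging, plus the few nanometres added by mTFP itself, is why I'd report efficiency without converting it to one distance. A value of 10%, for instance, could come from most N termini sitting moderately close or a smaller fraction sitting very close.

For the variants, keep the staining the same, use cells with comparable expression, and summarize by prep, so your 60 or so cells give three independent replicates. A variant with reproducibly higher FRET then has its tagged end closer to actin, or near it more often, than your baseline construct does.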